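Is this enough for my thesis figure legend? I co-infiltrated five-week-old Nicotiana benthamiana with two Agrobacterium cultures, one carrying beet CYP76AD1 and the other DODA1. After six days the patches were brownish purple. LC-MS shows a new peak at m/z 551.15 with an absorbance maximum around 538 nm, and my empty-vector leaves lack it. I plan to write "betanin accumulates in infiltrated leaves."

The natural first move is to match mass and absorbance to betanin, but gomphrenin I matches both too. With no glucosyltransferase supplied, expect mainly gomphrenin I, probably because a leaf enzyme glucosylates betanidin at position 6 instead of 5. Run standards of both compounds on a C18 gradient that separates them, and compare retention times with your peak. Then spike each into its own aliquot of extract. The correct one enlarges the peak without splitting it. Support for this expectation is limited, so let that check decide your legend.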